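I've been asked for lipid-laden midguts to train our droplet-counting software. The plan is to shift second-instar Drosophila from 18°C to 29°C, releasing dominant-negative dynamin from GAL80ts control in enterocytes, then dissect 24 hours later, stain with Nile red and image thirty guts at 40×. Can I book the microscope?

I'd be throwing a switch and looking just once, much later. Living tissue keeps turning over in between, so an early change can be gone before anyone sees it. Deleting a gene that mouse sperm precursors need sets a similar trap: deficient cells die, and late samples mostly contain cells that escaped deletion.

What I stand to lose is the stored fat. My "laden" training images would show rather lean guts.

Dynamin blockade retains lipid only briefly. Droplets build within 3–6 hours and are strongly reduced by 24, possibly because uptake eventually fails as well as export. I'll grow larvae almost to the desired stage at 18°C, move them onto prewarmed food and dissect at 6 hours, alongside shifted driver-only controls. If droplets are sparse, I'll try earlier.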